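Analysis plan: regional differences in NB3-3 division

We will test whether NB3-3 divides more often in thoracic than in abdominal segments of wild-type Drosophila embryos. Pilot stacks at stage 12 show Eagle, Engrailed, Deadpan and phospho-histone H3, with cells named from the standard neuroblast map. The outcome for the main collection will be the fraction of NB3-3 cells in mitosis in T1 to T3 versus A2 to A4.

The main collection will include Msh, replacing Deadpan if necessary. Thoracic hemisegments contain five Eagle-positive neuroblasts against four abdominally, counting the NB6-4 glioblast. The additional, Msh-positive cell, provisionally NB3-4, occupies the mapped NB3-3 position, so positional scoring would measure the wrong cell's divisions.

We will define NB3-3 as the Eagle-positive neuroblast lacking both Engrailed and Msh, immediately lateral to NB3-4 in the thorax. Only these cells will enter the mitotic index. Because evidence for NB3-4 is limited, we will report how often hand scoring resolves all five.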